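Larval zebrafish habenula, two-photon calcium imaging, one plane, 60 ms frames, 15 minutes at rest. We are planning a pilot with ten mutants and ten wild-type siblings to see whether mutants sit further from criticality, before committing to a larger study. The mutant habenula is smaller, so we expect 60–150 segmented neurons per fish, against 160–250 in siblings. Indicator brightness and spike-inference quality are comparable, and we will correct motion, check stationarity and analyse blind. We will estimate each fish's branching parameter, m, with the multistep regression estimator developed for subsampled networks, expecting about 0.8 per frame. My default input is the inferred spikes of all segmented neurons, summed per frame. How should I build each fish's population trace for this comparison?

Summing every neuron is valid if the number summed affects only the amplitude of the trace's autocorrelation and leaves its decay unchanged. This matters because neuron count is almost completely confounded with genotype.

Recording length is adequate. An m of 0.8 implies a decay time of about 4.5 frames, or 270 ms, and 15,000 frames span over 3,000 such times. Motion, drift and differences in signal quality are already addressed.

The remaining assumption is that an estimator designed for subsampling is indifferent to neuron count in these data. It fits the regression slope at lag k as b times m to the power k. Subsampling is absorbed into b provided that whatever is private to each neuron is uncorrelated between frames. Inferred spikes are unlikely to satisfy this, because cells burst and deconvolution spreads events and errors over neighbouring frames, on timescales close to the 270 ms being measured.

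For N neurons, the autocovariance of the sum contains N single-cell terms and N(N−1) cross-cell terms. The weight of shared activity relative to single-cell activity is therefore over three times greater at 200 neurons than at 60. If the two decay differently, fitted m shifts with N. Faster single-cell decay would lower m in the mutants, mimicking a greater distance from criticality. Comparable inference quality does not prevent this, and averaging instead of summing only rescales the trace.

Each trace should therefore contain the same number of neurons, set by the smallest count in any fish, probably about 60. Draw that many at random, sum their inferred spikes per frame, and fit m over a fixed lag range. Repeat for a few hundred draws and take the median as that fish's single value. As a check, plot m against subset size within the siblings to show how much difference count alone produces. The genotype comparison should rest on the count-matched values.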